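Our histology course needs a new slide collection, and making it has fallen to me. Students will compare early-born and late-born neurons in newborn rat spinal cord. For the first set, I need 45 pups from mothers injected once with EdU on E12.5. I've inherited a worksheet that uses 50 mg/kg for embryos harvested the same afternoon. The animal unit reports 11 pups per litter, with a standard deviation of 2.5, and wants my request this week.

The choice that matters most is the dose. Those embryos were collected before much harm could show, while mine must keep growing for over a week. EdU damages cells through later divisions, and going above about 25 mg/kg even once can thin a rat litter. With the worksheet's dose, I couldn't rely on 11 pups.

1. I'll use 25 mg/kg, calling the sperm-positive day E0.5. From 10 to 25 mg/kg, litters should be close to full and neurons plainly labeled.

2. I'll tackle any dim staining at the bench. For permeabilized 50 µm floating sections, I'll freshly combine PBS, 5 mM copper sulfate, 1 mM THPTA, 30 mM sodium ascorbate and 25 µM fluorescent azide, in that order. The mix goes on for 30 minutes, after any in situ hybridization.

3. I'll estimate pups per mother as m = 11 × r, with the retained fraction r near one. If I ever need a higher dose, I'll measure r in a pilot, entering zero for each lost litter.

4. For about 95% assurance, I need the fewest mothers n giving n × m − 1.645 × 2.5 × √n ≥ 45. Four give about 36 and five give just under 46, so I need five. A hypothetical loss of half the pups would push that to eleven, which is a good reason to fix the dose first. The late-born set will need its own litters.

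5. I'll request two mothers initially and compare their live births with the unit's records. Besides inspecting the cords, I'll check that this early injection labels deep cortex, and that the later set labels upper layers. If pups are few and the signal is bright, I'll step down toward 10 mg/kg.

The evidence is narrow, covering single injections in rats examined at birth, so I'm treating the threshold as approximate. Even normal births won't tell me that every labeled neuron is healthy.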